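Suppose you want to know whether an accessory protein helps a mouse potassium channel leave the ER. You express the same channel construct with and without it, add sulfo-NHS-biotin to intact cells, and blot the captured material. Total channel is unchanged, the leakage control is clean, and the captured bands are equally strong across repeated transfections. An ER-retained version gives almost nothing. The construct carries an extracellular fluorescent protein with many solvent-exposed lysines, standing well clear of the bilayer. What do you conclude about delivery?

A hurried verdict of "inconclusive" would throw away a sound answer. Yes, this chemistry can largely miss a surface protein. It does so with mouse TMC1, probably because the external lysines are out of reach, and there you would measure overlap with a membrane marker and confirm by fractionation. But look at our construct. It offers plenty of exposed lysines in both conditions and labels far above the retained version. So normalize captured channel to input as usual, and conclude that the accessory protein makes no detectable difference to surface levels.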